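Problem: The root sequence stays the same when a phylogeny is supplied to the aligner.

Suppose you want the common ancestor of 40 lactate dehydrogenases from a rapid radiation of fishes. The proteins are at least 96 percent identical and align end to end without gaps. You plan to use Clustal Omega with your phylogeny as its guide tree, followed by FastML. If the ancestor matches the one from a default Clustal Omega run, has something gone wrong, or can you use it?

You can use it. Matching ancestors are the expected result for this family.

The guide tree matters when an alignment is hard. In simulated families that are highly divergent, rich in insertions and deletions, and star-like, giving Clustal Omega or PAGAN the true phylogeny worsens ancestors near the root. For such targets, MAFFT L-INS-i or E-INS-i is the default, and the tree is withheld from those two aligners.

Your family radiated rapidly and your target is the root, but the sequences are nearly identical and have no gaps to place. A guide tree sets the order in which sequences are merged, and it affects the ancestor only by changing which residues share a column. Here, different merging orders lead to the same columns. FastML therefore receives the same information from both runs and returns the same answer.

Continue with the ordinary procedure.

1. Put the 40 protein sequences in one FASTA file, using the names that appear on the tips of the phylogeny.
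2. Align them in Clustal Omega with the phylogeny as the guide tree.
3. Load the unedited alignment and the same rooted phylogeny into FastML, and select the substitution model you normally use for this family.
4. Run marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50. With no gaps in the alignment, the ancestor will have the same length as the living proteins.
5. Find the node that represents the common ancestor of all 40 sequences, and export its most probable residue at each position along with the posterior probabilities.

Keep Clustal Omega and your guide tree as planned, and report the exported sequence as the ancestral lactate dehydrogenase of the radiation.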